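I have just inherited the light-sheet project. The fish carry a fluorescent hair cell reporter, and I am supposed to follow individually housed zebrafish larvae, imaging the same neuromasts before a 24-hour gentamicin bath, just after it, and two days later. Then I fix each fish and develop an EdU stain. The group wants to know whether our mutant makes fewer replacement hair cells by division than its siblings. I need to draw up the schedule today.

My first instinct is to add EdU after the second imaging session, when recovery begins. But the neuromast will not wait for my rinse. Cells start dying early in the bath, and proliferation peaks about 12 to 21 hours after acute injury. By session two, many precursors have probably finished S phase. I could watch a neuromast refill and still find no more label than ordinary growth provides. So the EdU has to go in with the drug.

On day 4 after fertilization, I will image starting numbers, which I must report because neuromasts tend to rebuild to their former size. Each larva then gets 200 µM gentamicin with 500 µM EdU for 24 hours. Controls of both genotypes get just EdU.

On day 5, I will rinse, image survivors, and fix a few fish per group to check the reporter counts against otoferlin. Everyone else goes into plain medium for 48 hours.

On day 7, I will image, fix, and stain for EdU, otoferlin and nuclei. I will count double-positive cells through the tracked neuromasts and take one average per fish. Final hair cells minus the group's washout mean gives regrowth independently of the label, and my live counts let me check that fish by fish.

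Before looking at mutants, I need damaged wild types to beat their controls, which might have around four labeled hair cells per neuromast. If they refill without doing so, I will suspect my window first. A low mutant count could also mean that new cells die, so I want an extra cohort chased for just one day, plus cleaved caspase-3 staining, to see whether the gap grows.

How sure am I? The evidence against starting at washout is slim and qualitative, and division need not stop there. If I alter the drug, dose or duration, I will try pulses during, after and across the bath first.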